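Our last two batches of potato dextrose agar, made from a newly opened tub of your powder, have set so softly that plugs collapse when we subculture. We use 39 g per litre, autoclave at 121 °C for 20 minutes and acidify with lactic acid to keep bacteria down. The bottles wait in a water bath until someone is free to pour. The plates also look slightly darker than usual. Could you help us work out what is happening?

The likeliest cause is acid hydrolysis of the agar, which happens if lactic acid goes in before autoclaving or before the wait in the water bath. Your 39 g per litre is correct, but the darkening also suggests too much heat, which browns the dextrose and weakens the gel. Remelting won't rescue those batches.

For the next batch, dissolve the powder fully and autoclave for 15 minutes at 121 °C in volumes of a litre or less, unloading promptly. Cool to 45 to 50 °C, checking the bath with a separate thermometer, and aim to pour within an hour. Add sterile lactic acid only when someone is ready to pour, swirling well because agar can concentrate at the bottom. About 1 ml of 25% acid per litre is usually enough for routine isolations. Check that your acid stock hasn't changed strength.

To test the powder, make 500 ml and pour a third immediately without acid. Acidify the rest, pour half at once, and hold the remainder for your usual wait. If only the held plates are soft, holding is responsible. If both acidified sets are soft, check the pH and reduce the acid, or add 5 g of extra agar per litre if you need pH 3.5.

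If even the unacidified plates are soft, the tub may be at fault, so please send us its lot number and use another lot meanwhile.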